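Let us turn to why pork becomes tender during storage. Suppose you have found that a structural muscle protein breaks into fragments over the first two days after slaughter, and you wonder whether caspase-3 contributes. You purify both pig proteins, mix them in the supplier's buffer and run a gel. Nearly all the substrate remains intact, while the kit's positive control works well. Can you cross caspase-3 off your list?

First ask where the enzyme would be working. Kit buffers sit near pH 7.4, whereas muscle falls to roughly 5.6 after slaughter. You have tested a condition that the meat does not provide.

That can change the answer. Caspase-8 barely cuts gasdermin E in ordinary buffer, yet does much better at pH 6.5. It attacks Asp270, just as caspase-3 does, and seems to make caspase-3 dispensable in acidified cells. The evidence is narrow, and acid may well slow your pair, so you have to measure it.

Make a MES and HEPES buffer, and adjust portions to 7.4, 7.0, 6.5, 6.0 and 5.6 at your assay temperature. In each, incubate 2 µM substrate with and without 100 nM enzyme. Sample at 0, 30 and 120 minutes, and compare the fraction cut. Your enzyme-free tubes matter because contaminating proteases may become active in acid. Confirm that a caspase inhibitor blocks any new band.

If cutting stays weak everywhere, raise the dose. Only then call the enzyme poor, and say over what pH range.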